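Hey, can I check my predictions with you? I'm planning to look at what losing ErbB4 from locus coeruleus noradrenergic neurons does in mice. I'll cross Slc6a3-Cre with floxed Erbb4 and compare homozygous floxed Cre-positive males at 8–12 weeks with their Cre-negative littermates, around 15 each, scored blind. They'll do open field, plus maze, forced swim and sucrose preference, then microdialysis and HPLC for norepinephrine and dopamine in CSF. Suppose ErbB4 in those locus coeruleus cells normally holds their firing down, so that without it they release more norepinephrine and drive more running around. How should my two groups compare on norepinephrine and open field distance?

Your proposed mechanism predicts no difference in either measure with this cross, because it won't delete ErbB4 from the locus coeruleus to any meaningful extent. Slc6a3 encodes the dopamine transporter, so Slc6a3-Cre is DAT-Cre. Locus coeruleus noradrenergic neurons use the norepinephrine transporter, Slc6a2. Even if you're entirely right about ErbB4 restraining their firing, that brake will still be present in both groups.

I might ordinarily ask whether some extra deletion in midbrain dopamine neurons could muddy the interpretation. Here those neurons are the driver's main target, and many in the ventral tegmental area and substantia nigra express ErbB4. You would be making a dopamine neuron knockout. I'd expect norepinephrine to be roughly similar between groups, while dopamine and behaviour could shift for other reasons. I can't confidently predict open field distance, but an increase wouldn't support your locus coeruleus hypothesis, and no change wouldn't refute it. If your line is a knock-in, reduced dopamine transporter expression could itself affect activity as well.

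Before breeding, check whether Slc6a3 is just a slip for Slc6a2. If it isn't, switch to Dbh-Cre or Slc6a2-Cre. Those also reach other noradrenergic populations, including sympathetic neurons, so for a claim about the locus coeruleus specifically, I'd inject a virus expressing Cre from a noradrenergic promoter such as PRSx8 into that nucleus in floxed mice, with a control virus in littermates. TH-Cre would bring the dopamine neurons back into the experiment. Whichever you choose, confirm that ErbB4 is lost in the locus coeruleus and retained in the midbrain.

With the deletion in the right cells, your hypothesis does predict higher norepinephrine and greater open field distance in the mutants, and 15 per group scored blind is a reasonable design for detecting a sizeable effect.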